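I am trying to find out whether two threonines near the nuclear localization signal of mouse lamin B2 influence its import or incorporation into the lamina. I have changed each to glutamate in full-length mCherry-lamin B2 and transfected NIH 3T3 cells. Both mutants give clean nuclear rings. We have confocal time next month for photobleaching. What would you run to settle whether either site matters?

Lamin B2 is held at the envelope by a farnesyl anchor as well as by polymerization. The anchor may preserve both the ring and slow recovery in a defective mutant, so bleaching your present constructs could falsely reassure you.

Make a second version of wild type and of each mutant, replacing the CaaX cysteine with serine. Run all six at matched expression, with free mCherry as a mobility reference. Expect even wild type to lose some rim signal without its anchor, and use it as the baseline for the unanchored mutants.

At 24 and 48 hours, sort about 200 cells per construct into nuclear, cytoplasmic or mixed, requiring 75% of the signal for either of the first two. Within each compartment, compare mobile fractions, calculated as (plateau − postbleach)/(prebleach − postbleach).

A difference confined to the unanchored set suggests compensation by the anchor, though cytoplasmic signal could reflect either import or retention. This masking has little evidence behind it beyond one fly mutant, and your paired set will test it for B2. Endogenous lamins could still hide a defect in both sets.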